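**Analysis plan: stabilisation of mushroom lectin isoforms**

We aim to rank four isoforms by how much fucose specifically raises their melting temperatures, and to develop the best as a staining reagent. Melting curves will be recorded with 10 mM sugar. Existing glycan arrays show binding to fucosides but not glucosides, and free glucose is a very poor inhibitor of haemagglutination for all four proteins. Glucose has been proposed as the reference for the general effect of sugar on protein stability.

The usual analysis would subtract the melting temperature in glucose from that in fucose, but our data do not show that glucose is inert. Anomerically linked array sugars miss pockets that bury the anomeric hydroxyl, and inhibition misses sites that do not hold red cells. Glucose could bind such a pocket as tightly as fucose binds elsewhere. Subtraction would then be expected to understate stabilisation and could reorder the isoforms. The frequency of these pockets is unknown, so we will qualify the reference for each isoform first.

1. We will measure fucose, glucose and several dissimilar sugars by isothermal titration calorimetry. Runs will begin with 50 µM protein and twenty 2 µL injections of 20–50 mM sugar in matched buffer, adjusted to finish severalfold above the dissociation constant, Kd.
2. We will subtract sugar-into-buffer heats before fitting. Where n[protein]/Kd is below about 1, we will fix the stoichiometry n at several plausible values and check that Kd barely moves.
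3. We will express each half-inhibitory concentration and Kd relative to fucose. Agreement within a few fold is consistent with shared sites. A far larger inhibition ratio will prompt a repeat with saturating fucose in cell and syringe, where independent binding should persist.
4. We will repeat flat titrations at another temperature, because binding can be nearly heatless.
5. We will choose the reference by its occupancy, [sugar]/(Kd + [sugar]), which should be negligible at 10 mM. This is the deciding criterion. A Kd of 1 mM would fill about 90% of sites, and even 40 mM would fill a fifth.
6. We will rank isoforms by the fucose melting temperature minus that of the qualified reference, also reporting both against buffer.

If calorimetry is unavailable, we will compare melting temperatures across concentration series of several dissimilar sugars against buffer alone before any subtraction.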